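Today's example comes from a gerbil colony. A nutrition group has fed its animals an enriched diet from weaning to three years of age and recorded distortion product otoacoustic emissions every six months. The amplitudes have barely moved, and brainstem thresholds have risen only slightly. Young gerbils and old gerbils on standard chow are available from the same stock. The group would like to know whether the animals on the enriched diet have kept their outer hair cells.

You may be ready to say yes, but nobody has counted a cell. An old mouse can produce almost youthful emissions while missing half or more of the outer hair cells at the corresponding place, and its brainstem thresholds may give little warning. The evidence for that is narrow, and the size may differ in gerbils. You find out by looking at the tissue.

So collect cochleae from the recorded animals and both comparison groups. Stain whole mounts with phalloidin and a hair cell marker. Using a gerbil frequency map, choose fields all the way from apex to base, covering every tested frequency. Why so widely? Because the apex can empty while the base still looks beautiful.

Tally outer and inner hair cells separately over 100 micrometers, with extra fields wherever loss is patchy. Divide each old density by the young mean for that place and multiply by 100. Now you have percent survival, and you can compare the diets. Until then, say only that emissions were maintained at the levels tested and that substantial cell loss remains possible.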